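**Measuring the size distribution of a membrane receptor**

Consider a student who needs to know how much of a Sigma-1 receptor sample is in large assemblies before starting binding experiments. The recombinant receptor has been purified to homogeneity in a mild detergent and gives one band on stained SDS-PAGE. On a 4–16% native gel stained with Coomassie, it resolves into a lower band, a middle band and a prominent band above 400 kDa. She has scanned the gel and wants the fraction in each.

A hasty analysis that discarded the top band would understate the large assemblies and overstate both smaller forms. Such an exclusion belongs to native immunoblots of heavily loaded RIPA lysate, where an antibody can produce a high band even in cells lacking the receptor. Here the sample is purified receptor, detected directly with a protein stain. There is neither lysate nor antibody to generate that background, and large assemblies can be real in purified preparations.

The student should therefore use standard densitometry. She checks that the scan is unsaturated, integrates each band and subtracts the local gel background. She then divides each intensity by the sum of all three, so that the large-assembly fraction is top/(top + middle + lower). Replicate lanes show the precision of the measurement.

These fractions describe the preparation in its present detergent. They do not establish proportions in living cells. Nor do the band positions give exact subunit numbers, because shape and bound detergent also affect migration through a native gel.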